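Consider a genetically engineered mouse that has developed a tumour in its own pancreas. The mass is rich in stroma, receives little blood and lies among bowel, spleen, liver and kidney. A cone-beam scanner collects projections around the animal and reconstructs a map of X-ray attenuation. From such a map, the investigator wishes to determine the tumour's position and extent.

A boundary appears only where attenuation differs. To a first approximation, tumour contrast equals the native tissue difference plus a term proportional to the difference in iodine concentration. The native difference is nearly zero, and extra projections only reduce noise, so iodine must provide the separation.

The iodine in a tumour equals inflow minus outflow, summed over the time since injection. Poor perfusion limits the rate of inflow, but a small net rate sustained for hours can still give a large total. Absent early enhancement therefore cannot exclude late enhancement.

Intravenous iohexol clears too quickly to exploit this. The liver-targeted lipid Fenestra LC is still largely in vessels at one hour, and goes on to accumulate in KPC tumours. Why they retain it is unknown.

The procedure follows: inject the supplier's dose intravenously, wait about 24 hours, and scan. Contour the entire patchy mass, from areas as dim as kidney to those as bright as liver. Signal can remain on day six. Because the support is qualitative and from one model, confirm uptake by scanning excised tumour alongside liver, spleen and kidney.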